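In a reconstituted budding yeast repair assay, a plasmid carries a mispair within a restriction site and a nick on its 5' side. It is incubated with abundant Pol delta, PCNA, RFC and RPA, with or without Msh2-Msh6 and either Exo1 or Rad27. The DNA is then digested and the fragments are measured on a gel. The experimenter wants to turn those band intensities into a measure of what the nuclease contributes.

Begin with what makes the site cuttable: the nicked strand must be resynthesized past the mispair. Pol delta can do this alone by pushing the old strand aside, leaving a flap that slows one fragment. With a nuclease, the old strand is removed and both fragments run normally. Total signal is therefore Y = F + M, where F is flap-bearing product and M is mature product.

The core mix gives Y(core) = F0. Subtracting this from the complete reaction assumes that F0 persists when Msh2-Msh6 is added. However, Msh2-Msh6 suppresses displacement through its PCNA interaction, with no need for mispair binding. Competition for PCNA is a plausible but unproven explanation.

Define R = moles of Msh2-Msh6 / moles of PCNA trimer, and let s(R) be the surviving fraction of displacement. Without nuclease, Y(Msh2-Msh6) = s(R) × F0. Suppression is partial around 0.4 to 0.8, and s approaches zero near 1.3. The nuclease contribution is thus Y(complete) − Y(Msh2-Msh6). Subtracting the core instead understates it by (1 − s) × F0, which can be almost the whole core signal.

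The procedure follows from this.

1. Calculate R, and run the core alone, with Msh2-Msh6, with nuclease, and with both. About 1 fmol Exo1 or 5 pmol Rad27 per 10 µL is a starting dose.
2. Near R = 1.3, expect flap product, then almost nothing with Msh2-Msh6, then mature product with both additions. Use the Msh2-Msh6 lane as the baseline.
3. Report Y and M separately, since equal totals can hide different products.
4. Verify suppression by raising PCNA or lowering Msh2-Msh6, which should restore product.
5. Test recognition with a mispair-binding mutant in complete reactions, because Rad27 alone can also generate M.

With Pol epsilon or very little Pol delta, F0 is negligible and no dip occurs. The ratios apply to purified yeast proteins on a CC mispair, so titrate R for your own conditions.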